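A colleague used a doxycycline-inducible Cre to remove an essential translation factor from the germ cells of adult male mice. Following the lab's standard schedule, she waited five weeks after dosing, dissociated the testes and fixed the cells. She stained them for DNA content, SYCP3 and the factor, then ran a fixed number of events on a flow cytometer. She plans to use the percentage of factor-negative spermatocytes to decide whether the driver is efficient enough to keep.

This measurement could lead her to discard a good driver. An essential factor may decay within days in cells that never divide. If those spermatocytes die and their deleted precursors stop supplying more, cells with an intact gene will dominate by week five, however well Cre worked. Recording a fixed number of events also leaves the absolute cell loss unknown.

She should repeat the induction and sample at two-day intervals from the end of dosing to day 8, including doxycycline-treated controls. One testis can provide the negative fraction by cytometry. The other should be sectioned to count pachytene cells per tubule and to score depletion in zygotene and pachytene separately. Multiplying the pachytene count by its negative fraction gives the supply of usable cells.

An early rise in negative cells, followed by a decline in both their share and the total count, would point to selection. Future harvests belong on the earliest day with mostly depleted cells and little loss. Timing from tamoxifen systems may not transfer, so her own series must set that day.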